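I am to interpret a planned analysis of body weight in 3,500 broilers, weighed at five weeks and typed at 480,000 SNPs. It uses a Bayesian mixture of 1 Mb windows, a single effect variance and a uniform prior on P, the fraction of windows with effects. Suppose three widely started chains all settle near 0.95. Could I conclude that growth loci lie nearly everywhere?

I would be counting useful sets of variables with far more variables than birds. Such counts can run high, probably because a large set nearly always contains something that happens to follow the residuals. Repeating the fit meets the same residuals, so agreement is no defence.

Each of my windows offers hundreds of SNPs. A value of 0.95 might therefore appear even if growth loci occupied a small minority of windows, and I couldn't draw that conclusion. This failure is known from simulated cattle data, so in chickens it remains a suspicion. Nor would a variance for each window give a second opinion, since P then lingers wherever it begins.

The estimate should come from an evenly thinned panel with a common variance. I'll begin with about 50,000 SNPs in the same windows, and chains starting at 0.04 and 0.4. The chicken genome is smaller, so that may still be too dense. Traits simulated on our genotypes should return their known P, and otherwise I'll thin further or report a range of assumed values. Once recovery holds, I'll fix P at the thinned panel's posterior mean and restore all the SNPs.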